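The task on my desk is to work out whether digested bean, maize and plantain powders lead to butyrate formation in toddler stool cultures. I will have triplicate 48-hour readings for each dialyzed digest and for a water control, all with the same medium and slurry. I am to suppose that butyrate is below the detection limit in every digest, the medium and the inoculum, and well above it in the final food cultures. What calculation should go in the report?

I should subtract the water control's 48-hour butyrate from that of each food culture. The control shows what the slurry and medium yield without added food, and the excess is the quantity I was asked for.

That subtraction would be unsafe if the vessels began with different amounts of the acid. Cultures of concentrated food digests often do differ in organic acids at the first sample, even after dialysis, and then I would need each vessel's change from its own starting point. Here, though, butyrate is undetectable in everything that goes into the vessels. No food has a measurable supply to begin with, so the excess at 48 hours must have arisen in culture. A correction for butyrate in the ingredients would amount to subtracting zero.

I will average the triplicates, take away the control mean, and give the spread and the detection limit. Some butyrate could have been used up along the way, so the wording should be net formation. I will use the ordinary endpoint differences to compare bean, maize and plantain.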